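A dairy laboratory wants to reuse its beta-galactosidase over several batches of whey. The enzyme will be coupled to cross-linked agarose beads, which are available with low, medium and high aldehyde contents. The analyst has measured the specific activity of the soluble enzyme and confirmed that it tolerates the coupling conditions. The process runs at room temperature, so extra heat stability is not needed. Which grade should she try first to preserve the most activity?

She should begin with the low grade. Fewer aldehydes mean fewer bonds to each enzyme molecule and less risk of distorting it.

This customary rule can fail on a hydrophobic support such as lignin. There, sparse groups probably leave more backbone exposed to adsorb and inactivate protein, so dense activation or a hydrophilic coating is the better starting point. These beads, however, are agarose, which is hydrophilic and binds very little protein by itself. The space between the aldehydes is harmless and needs no masking.

Offer a known amount of enzyme, such as 5 mg per gram, complete the usual coupling procedure, and wash the beads. Assay both the supernatant and the solid. Immobilization yield is (offered activity − supernatant activity) / offered activity. Recovered activity is the specific activity of the bound enzyme divided by that of the free enzyme.

If activity per gram of washed beads meets the needs of the process and persists over successive batches, keep that grade. Move to the medium grade if too little enzyme attaches.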